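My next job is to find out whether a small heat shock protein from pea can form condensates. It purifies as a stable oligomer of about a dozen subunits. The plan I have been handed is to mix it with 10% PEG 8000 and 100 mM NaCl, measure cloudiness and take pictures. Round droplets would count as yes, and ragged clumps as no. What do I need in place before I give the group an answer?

Clumps under crowding can arise from a protein's assembled state, even when its subunits can condense. Synechocystis IM30 behaves this way: it aggregates in PEG and salt, but gives spherical droplets once urea or mutation disassembles its barrels. Whether my pea protein follows suit is unproven, so clumps will mean a retest.

I'll start at 3 M urea, checking size by light scattering and folding by circular dichroism, without PEG or salt. If oligomers persist or the core unfolds, I'll titrate to the lowest concentration that separates the subunits while sparing the core.

That concentration must be in the final sample, with 32 µM protein, 20 mM HEPES at pH 7.6, 100 mM NaCl and 10% PEG. Both products scatter light, so after reading turbidity at 350 nm at five minutes, I'll classify them by differential interference contrast microscopy at fifteen. My controls are buffer alone, urea alone, and PEG and salt without urea. I'll also request an assembly-defective mutant to test without urea.

I won't report a no until I have tested the disassembled protein.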